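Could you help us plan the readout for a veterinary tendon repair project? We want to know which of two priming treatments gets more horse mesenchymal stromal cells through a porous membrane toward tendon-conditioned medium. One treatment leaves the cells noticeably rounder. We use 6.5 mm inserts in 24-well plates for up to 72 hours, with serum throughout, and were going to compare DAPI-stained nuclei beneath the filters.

Plan to count the wells along with the filters. During long incubations in serum, cells can come through and then lose hold. If your rounder cells anchor less firmly, filter counts could select the wrong treatment. I don't know how large this loss is in horse cells, so measure it in both groups.

1. Match serum conditions and prepare separate wells for 24, 48, and 72 hours.
2. Lift the inserts gently and count underside nuclei.
3. Spin down the lower medium and count living cells.
4. Fix each floor in 70% ethanol, rinse gently twice with PBS, and count about eight random fields at 100×. Scan the entire floor if coverage is patchy.
5. Multiply mean cells per cm² by 0.33 for filters and 1.9 for floors. Simply adding field counts would undervalue the floor about sixfold.
6. Report filter cells and lower-well cells separately, then compare treatments on their sum.

Growth and death also alter that sum, so check viability and confirm using mitomycin C titrated to halt division without killing your cells.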